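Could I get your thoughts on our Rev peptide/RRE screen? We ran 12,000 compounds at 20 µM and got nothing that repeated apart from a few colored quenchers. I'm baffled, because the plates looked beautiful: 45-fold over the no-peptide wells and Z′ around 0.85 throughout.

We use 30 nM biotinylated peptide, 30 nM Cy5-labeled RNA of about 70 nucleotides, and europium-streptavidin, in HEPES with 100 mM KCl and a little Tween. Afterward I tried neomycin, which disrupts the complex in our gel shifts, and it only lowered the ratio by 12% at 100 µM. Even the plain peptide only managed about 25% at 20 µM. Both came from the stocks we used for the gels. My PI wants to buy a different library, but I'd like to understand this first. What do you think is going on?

I suspect streptavidin detection is giving you a bright but mostly nonspecific signal, possibly by clustering the arginine-rich peptide. A nearly 700-fold excess of plain peptide should abolish reversible, specific binding, so hold off on the library. Z′ against no-peptide wells can't show that the signal is displaceable.

1. Test a labeled RRE mutant lacking the high-affinity site. If it signals, titrate in tRNA at 10 to 100 µg/mL and try 150 to 250 mM KCl.
2. Add competitor to RNA first, then biotinylated peptide, and streptavidin last. If that restores competition, the preformed complex was exchanging too slowly.
3. Drop both partners to 1 to 3 nM, since 30 nM probably saturates binding and you have signal to spare.

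If competition stays poor, try FLAG-tagged peptide with europium anti-FLAG, or directly labeled peptide. Moving biotin to the RNA may not help. Use just stem IIB, since extra RNA can add nonspecific signal. Accept a dimmer assay if the mutant stays low. Once peptide and neomycin compete at roughly their gel-shift potencies, and Z′ against competitor wells exceeds 0.5, rescreen the library you own.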